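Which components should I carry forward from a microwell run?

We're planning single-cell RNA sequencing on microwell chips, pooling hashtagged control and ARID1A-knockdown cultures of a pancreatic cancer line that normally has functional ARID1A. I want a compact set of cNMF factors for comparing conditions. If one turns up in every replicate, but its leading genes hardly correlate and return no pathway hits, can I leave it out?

The telling detail is that it recurs under ARID1A knockdown. In these cells, such a factor carries real biology without marking a shared state, so a pathway filter throws away signal.

Permute every gene separately across cells, refit with the same factor count, and repeat 30 times. Compare median cell-cell correlation among each factor's top 5% of usage-positive cells, expecting yours to fall below the permuted factors. That alone may not exclude a technical source, so look for the same behavior in an independent dataset. Carry it into your comparison as a continuous score with no cell-state label.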